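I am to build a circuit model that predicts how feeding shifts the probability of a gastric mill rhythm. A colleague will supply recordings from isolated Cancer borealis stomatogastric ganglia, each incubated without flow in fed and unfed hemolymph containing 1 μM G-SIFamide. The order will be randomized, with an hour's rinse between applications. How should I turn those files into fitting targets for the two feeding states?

I must keep only each ganglion's first hemolymph-plus-peptide incubation. That exposure largely prevents the peptide from evoking the rhythm again despite rinsing, so pooling both applications would build carryover into my feeding parameters. Preserved pyloric acceleration cannot qualify a second file, because it survives the suppression.

I will mark responses by long inferior cardiac bursts with pyloric pauses and coordinated gastric neuron firing, then fit the response fractions of the two independent groups. Today I will ask my colleague for more ganglia, each strongly exposed once.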